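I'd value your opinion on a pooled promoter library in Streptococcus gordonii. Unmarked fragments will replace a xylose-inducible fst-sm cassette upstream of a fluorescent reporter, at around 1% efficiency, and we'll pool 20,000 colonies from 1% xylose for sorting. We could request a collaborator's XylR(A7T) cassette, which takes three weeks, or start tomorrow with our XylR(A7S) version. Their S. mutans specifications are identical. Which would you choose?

Those specifications compare the two parts in a host you won't be using. Each must leave cells healthy until induction and then halt them, and success in one species can conceal differences that become decisive in another. Pooling makes this costly, because nobody inspects the individual survivors.

With A7S, expect about 99% of your pool to be the parent strain. You would have only some 200 recombinants, and might read the uniform fluorescence as evidence that most promoter changes do nothing.

Wait for A7T. In S. gordonii it reduces colony counts about a thousandfold, whereas A7S barely changes them. That couldn't be deduced from the substitution, and altered repressor stringency remains only a proposed explanation. The figures also rest on one strain, and even a good cassette can fail entirely at a new site. Sequence what arrives, insert it at the reporter alongside an A7S comparison strain, and titre several clones with and without xylose. Build the library in a clone with normal uninduced growth and at least a thousandfold reduction, which should make about nine colonies in ten true recombinants.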